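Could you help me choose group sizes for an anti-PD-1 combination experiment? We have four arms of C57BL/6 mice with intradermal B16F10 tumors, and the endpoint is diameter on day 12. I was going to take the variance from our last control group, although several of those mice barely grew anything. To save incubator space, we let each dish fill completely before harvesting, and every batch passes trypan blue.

Normally one clears the cells on viability and adds mice to cover the scatter, but dye exclusion misses living cells that have become poor at forming tumors. Full dishes push B16F10 toward that dark, dendritic state, so your old variance may partly reflect the culture. A failed graft could also pass for a drug response.

Fix the cells before calculating power.

1. Spin down your current culture. Gray to white is acceptable, whereas black calls for a new thaw, whatever the viability.
2. Expand through three to five passages without ever reaching 80% confluence. Make room for more dishes.
3. Measure tumors on day 4, remove mice with tumors under 2 mm by a prewritten rule, and only then randomize.
4. Allow for control diameters of roughly 5–15 mm on day 12. For 80% power at a two-sided 5% level, each arm needs about 16 × (SD/difference)^2 mice, before allowing for exclusions and multiple comparisons.

Color is a marker supported by one laboratory's experience, so track it against growth in your own controls.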